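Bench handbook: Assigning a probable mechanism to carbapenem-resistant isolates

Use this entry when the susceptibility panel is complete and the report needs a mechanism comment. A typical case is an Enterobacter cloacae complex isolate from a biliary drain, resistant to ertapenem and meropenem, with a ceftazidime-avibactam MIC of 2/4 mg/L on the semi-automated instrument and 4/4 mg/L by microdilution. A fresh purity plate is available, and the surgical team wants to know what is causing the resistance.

1. **Leave all carbapenemase classes open.** For Enterobacterales with this profile, favor KPC, OXA-48-like enzymes, or ESBL or AmpC with porin loss, but enter metallo-β-lactamases (MBLs) as "less likely, not excluded". Although avibactam cannot inhibit MBLs, they need zinc. Media for either method may contain only about 0.02 mM, apparently too little for some producers to test resistant.

2. **Run PCR or lateral flow covering NDM, VIM and IMP, whatever the species.** This step matters most, because another MIC can repeat the same error. Advise testing before ceftazidime-avibactam is started.

3. **Phone the team if an MBL is detected.** Mark the susceptible result unreliable. Clinical response is uncertain, since infected tissue can also lack zinc.

4. **Check activity if direct assays are unavailable or conflict with the phenotype.** Use the EDTA-modified carbapenem inactivation method. Suspend the isolate in broth with and without 5 mM EDTA, and incubate a 10 µg meropenem disk in each for four hours. Transfer the disks to a susceptible E. coli lawn and incubate overnight. Provided the EDTA-free test shows carbapenemase activity, a zone at least 5 mm larger with EDTA indicates an MBL. An accompanying serine carbapenemase can hide this difference.

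5. **Consider sequencing gene carriers with no MBL activity.** A truncated gene can explain susceptibility without any role for zinc.

6. **Investigate active enzymes with added zinc.** Repeat MICs in replicate with and without zinc sulfate, including control strains and growth controls. Try several additions across about 0.07–0.17 mM, because needs differ by strain and method. Resistance often appears, but its absence does not exclude an MBL. The evidence covers few isolates and test systems.

7. **Keep supplemented MICs out of routine reports.** These media are unvalidated and may distort results for other drugs.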